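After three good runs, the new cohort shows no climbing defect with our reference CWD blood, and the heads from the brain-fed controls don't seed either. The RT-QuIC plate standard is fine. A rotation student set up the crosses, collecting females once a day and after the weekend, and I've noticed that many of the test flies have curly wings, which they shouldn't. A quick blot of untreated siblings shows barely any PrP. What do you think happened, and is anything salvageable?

The females were probably not virgins. Having mated with their brothers, they produced offspring lacking either the driver or UAS-PrP, which explains the curly balancer wings, scant PrP and failed controls. Alternatively, a parent stock was wrong or carried an unexpected CyO.

1. Check both stocks, then blot curly and straight-winged flies separately against a good earlier cohort.
2. If straight-winged flies express normally, their results may be usable as exploratory data, provided the brain-fed ones seed. Straight wings alone do not prove the genotype.
3. Otherwise, write off the cohort, whose negatives say nothing about your blood.
4. Reset the crosses, collecting within 8 hours of clearing at 25°C or 16 hours at 18°C, and discard weekend emergers.

Hold females for three or four days to check that no larvae appear, and confirm expression before using more reference blood.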